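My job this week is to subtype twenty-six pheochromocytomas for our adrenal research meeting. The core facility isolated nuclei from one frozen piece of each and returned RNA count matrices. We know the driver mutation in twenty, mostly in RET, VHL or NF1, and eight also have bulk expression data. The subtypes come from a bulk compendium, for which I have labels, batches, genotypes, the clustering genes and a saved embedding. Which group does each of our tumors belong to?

The usual move is to add up every nucleus because the reference is whole tissue, but that sum need not resemble bulk RNA. Tissue pieces differ, nuclei are recovered unevenly, and cell types contain different amounts of RNA. Normal nuclei can be nearly absent or form the majority, drawing a tumor toward references with similar admixture. Choosing the nuclei is therefore my most important decision.

1. I will identify neoplastic nuclei from markers and inferred copy-number changes, excluding stromal, immune, adrenal cortical and diploid sustentacular cells.

2. I will sum their raw counts per tumor as my primary profile, make an all-nuclei version for comparison, and record the neoplastic fraction. I will avoid integrating by patient, which can erase genotype differences.

3. I will quantile-normalize each set to the reference's log-scale distribution.

4. I will fit each reference gene against batch and genotype, giving zero weight to samples of unknown genotype or dominated by normal tissue. Across my twenty genotyped tumors, each gene's offset is mean(observed expression − reference expectation for that genotype). I will subtract it from all twenty-six profiles, treating each set separately.

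5. I will keep the reference's clustering genes, imputing missing ones from the mean of about 15 nearest bulk samples by cosine distance.

6. I will center genes consistently with the reference, project into its fixed embedding and take labels from neighboring samples. A cluster defined by normal cortex counts as contamination.

Where the versions disagree, I will favor the neoplastic call and inspect which normal cells were abundant. Where neoplastic nuclei are few, I will resample them and leave unstable calls unassigned. I will also check subtype markers and centroid correlations, remembering that genotype agreement is partly circular after this correction.

Experience elsewhere is mixed, and mainly stromal or immune subtypes could defeat this approach, so I will use our eight bulk pairs to check which construction works better.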